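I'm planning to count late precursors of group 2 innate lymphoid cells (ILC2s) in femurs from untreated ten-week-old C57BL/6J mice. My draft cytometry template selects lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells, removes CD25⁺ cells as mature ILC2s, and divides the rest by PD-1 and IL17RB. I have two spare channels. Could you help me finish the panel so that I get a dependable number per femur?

Give those channels to ST2 and IL18Rα, and take α4β7 out of the gating hierarchy. Late ILC2 precursors in resting adult C57BL/6J marrow display little of this integrin, so your template will undercount them.

From live, single, lineage-negative CD127⁺ CD135⁻ cells, select ST2⁻ IL18Rα⁺ events and count the PD-1⁻ IL17RB⁺ subset. ST2 replaces CD25, which misses about one in twenty ST2⁺ ILC2s in this marrow.

Keep recording α4β7. In a few mice, set backgrounds with controls that each omit one antibody, and verify that the PD-1⁺ IL17RB⁻ uncommitted progenitors stain brightly for it. Then count late precursors with and without your α4β7 gate. Restore it only if it loses few.

*How much can I trust that definition, and what if the cells don't behave?*

It is workable, though it hasn't been shown to beat alternatives on overall yield or purity. Sorted cells should give mostly CD25⁺ ICOS-high ILC2s after five days on OP9-DL1 stroma, which confirms potential without separating precursors from existing ILC2s. Use the definition, and if that culture fails, recheck your sort and culture conditions.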